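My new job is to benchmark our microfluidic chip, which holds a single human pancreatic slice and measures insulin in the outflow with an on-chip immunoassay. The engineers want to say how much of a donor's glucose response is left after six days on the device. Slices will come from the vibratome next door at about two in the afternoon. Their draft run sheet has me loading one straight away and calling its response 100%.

I must give the slices about 24 hours in well-oxygenated culture before recording that reference. Cutting mutes the glucose response for a while, whatever instrument reads it, and a few hours of flow probably won't undo that. The draft would credit our chip with the tissue's own recovery.

I'll park them on coated, gas-permeable 35 mm dishes, three at most in 1 mL of medium with 5.5 mM glucose and protease inhibitors. They'll stay humidified at 30 °C, with fresh medium every 8–12 hours.

The following afternoon, I'll shake them for 60–90 minutes in 37 °C Krebs at 3 mM glucose, load the chips and flush for 90 minutes. Then I'll record low glucose, 16.7 mM glucose, low again and 30 mM KCl. After dividing readings by the basal average, I'll set that curve's area as this donor's 100%, keeping an eye on raw output for leakage.

The case for waiting is still preliminary, so I'll also run a few adjacent slices on cutting day to see the difference on our device.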